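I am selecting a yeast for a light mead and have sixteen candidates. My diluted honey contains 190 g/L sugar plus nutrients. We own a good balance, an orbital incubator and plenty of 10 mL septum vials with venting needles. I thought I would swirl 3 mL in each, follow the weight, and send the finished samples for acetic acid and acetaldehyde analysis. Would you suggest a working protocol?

Start with 5 mL per vial and keep the platform stopped. For wine yeast in grape must, that gives tighter replicates than swirling either 3 or 5 mL, probably because less oxygen enters. A swirled 5 mL sample tends to lose some acetic acid relative to a still one, but a swirled 3 mL sample makes far more acetic acid and acetaldehyde than wine contains. You could reject good yeasts while their mean CO2 curves looked just like those from a larger shaken batch.

Not every lab sees this, and honey may behave differently, so check it first:

1. Set up four candidates as still 5 mL, swirled 5 mL and swirled 3 mL cultures, with six vials per combination.
2. Pitch 2 × 10⁶ viable cells/mL, hold at 24 °C, and weigh two or three times a day.
3. Assay end products once sugar is under 1.5 g/L.
4. For each trait, divide each yeast's standard deviation by its mean and average across yeasts. Add up kinetic and metabolite traits separately.

Screen all sixteen in the lowest-scoring condition. If both compounds are high in every yeast, suspect aeration.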